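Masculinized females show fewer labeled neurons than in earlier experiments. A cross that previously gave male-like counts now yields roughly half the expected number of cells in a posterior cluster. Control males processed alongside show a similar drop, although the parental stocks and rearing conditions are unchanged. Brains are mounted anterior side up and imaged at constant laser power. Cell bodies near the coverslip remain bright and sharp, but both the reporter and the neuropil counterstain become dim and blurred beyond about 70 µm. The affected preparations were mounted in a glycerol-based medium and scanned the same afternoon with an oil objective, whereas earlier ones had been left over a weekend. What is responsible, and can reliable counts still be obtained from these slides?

The likeliest cause is incomplete clearing, compounded by spherical aberration from imaging into glycerol with an oil objective. Both channels fade with depth, in males too, so the cells are probably present and the slides recoverable.

1. Leave the slides flat and dark at 4°C for two to three days, then rescan the same brains with identical settings. Restored counts confirm incomplete clearing.
2. If the cluster remains dim, remount posterior side up with spacers. Mounting between two coverslips allows imaging from either side.
3. Use a glycerol or silicone objective if available, and increase laser power with depth, although power alone won't correct blur.

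Discard the same-day counts, and accept new ones once control males return to their earlier numbers. In future, equilibrate brains in mounting medium at least overnight.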